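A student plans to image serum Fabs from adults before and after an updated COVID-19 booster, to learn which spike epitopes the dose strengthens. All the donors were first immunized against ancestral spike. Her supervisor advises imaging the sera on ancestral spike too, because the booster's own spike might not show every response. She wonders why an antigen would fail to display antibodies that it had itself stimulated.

**1. What is known to happen?**

Following influenza H2 vaccination, human Fabs can newly appear at a site on H1 hemagglutinin yet go undetected there on H2. Support extends to only one donor and one epitope. Spike variants are untested, so she should regard a miss as possible.

**2. Why does it happen?**

The cause is unsettled. Multivalent antigen can activate low-affinity memory B cells through avidity, which monovalent Fabs lack, so those Fabs might detach from the vaccine antigen during purification. Alternatively, the Fabs may be near the detection limit, where sampling or competition determines what appears. A second antigen helps under both explanations.

**3. What should she do?**

She should complex each bleed with each spike in separate tubes, purify by size exclusion, image, and compare dates within each spike. A site emerging only on ancestral spike needs a quantitative competition assay on that protein, with a rise between the paired sera, before she calls it boosted. She should prepare all four complexes per donor and label empty booster-spike sites "undetected."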